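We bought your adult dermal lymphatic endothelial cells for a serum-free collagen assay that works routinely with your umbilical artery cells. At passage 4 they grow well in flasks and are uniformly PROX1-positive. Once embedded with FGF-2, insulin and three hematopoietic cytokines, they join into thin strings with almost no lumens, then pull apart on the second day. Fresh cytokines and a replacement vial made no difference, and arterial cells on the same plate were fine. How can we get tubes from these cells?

Assuming your cytokines are SCF, IL-3 and SDF-1α, the medium is the likely problem. It supports blood endothelial tubes, but gives dermal lymphatic cells mostly cords that tend to fall apart. Your controls make faulty cells or reagents unlikely, so another vial is unlikely to help.

Keep the factors and add four drugs from the first feed, renewing everything at 48 hours: 10 µM forskolin and 100 µM IBMX to raise cyclic AMP, 10 µM SB239063 to inhibit p38, and 10 µM tubacin to inhibit HDAC6. They may work by easing contractility and regression signaling, though that is unproven and cell sources may differ.

Another serum-free option is phorbol 12-myristate 13-acetate (PMA) at 50 ng/mL from the first feed. PMA activates protein kinase C, which promotes lumen formation and survival in collagen. The cells may also miss the VEGF or serum in their flask medium. VEGF-C at 100 ng/mL supplies the main lymphatic growth and survival signal, though it may improve sprouting more than lumens. If the strings are tearing under their own tension, 5 to 10 µM Y-27632 should ease it.

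One plate will separate these. Cast 2 million cells/mL in 2.5 mg/mL collagen I and compare your current medium alone, with the four drugs, with PMA at 10, 25 and 50 ng/mL, with VEGF-C, with PMA plus VEGF-C, with Y-27632, and with 2% serum. Use triplicates, match DMSO, include 50 µg/mL fresh ascorbate throughout, and keep arterial cells as the positive control. Look for vacuoles by 24 hours and open tubes at 48 to 72 hours, confirming them in confocal cross sections. Add a live/dead stain on day two, as dying cells point to missing survival support and living, solid cords to failed lumen formation.

Keep PMA in single-use DMSO aliquots, frozen and dark, and use the lowest effective dose. If you compare lymphatic and arterial responses, give both the same additives, since PMA and the four drugs can alter or mask responses.

If these fail or would interfere with the pathway you study, try 2.5 mg/mL fibrin with aprotinin, VEGF-C and dermal fibroblasts, allowing about a week and possibly a little serum. Should that also fail, please send us the lot numbers, your medium recipe and images from both days so we can investigate.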